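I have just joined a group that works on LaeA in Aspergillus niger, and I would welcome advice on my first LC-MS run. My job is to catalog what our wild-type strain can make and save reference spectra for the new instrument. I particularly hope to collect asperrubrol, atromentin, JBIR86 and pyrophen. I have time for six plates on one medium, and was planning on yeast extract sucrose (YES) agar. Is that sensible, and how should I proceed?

Yes, use YES. It causes trouble when you compare a laeA mutant with its parent to decide what needs the regulator. It lets the mutant make asperrubrol, atromentin and JBIR86, hiding a requirement that Czapek yeast autolysate agar reveals. You are cataloging a single wild-type strain, so there is no mutant phenotype to hide. Abundant production is what you want, and YES is also your best chance of finding pyrophen.

1. Incubate the six plates in the dark for a week at 25 °C.
2. Remove three plugs from each and extract with ethyl acetate, dichloromethane and methanol. Treat uninoculated agar the same way as a blank.
3. Dry the extracts, dissolve them in methanol and collect full scans with fragmentation spectra.
4. Exclude peaks that come from the blank, and identify the rest against standards or reference data where you can.
5. Save each spectrum with its retention time and growth conditions.

Describe the catalog as the compounds detected on YES at seven days, since the strain may make others elsewhere.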